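What does a sensible filter throw away? In bacterial community sequencing, raising an abundance cutoff until a control mixture looks right strips real species from natural samples. The control's members are all common, whereas many in nature are rare.

In RNA-binding assays, reading a gel only at the protein's expected size can miss a minor, slower form that, for unknown reasons, carries the bound RNA. Both rules describe the typical case and so exclude an unusual class.

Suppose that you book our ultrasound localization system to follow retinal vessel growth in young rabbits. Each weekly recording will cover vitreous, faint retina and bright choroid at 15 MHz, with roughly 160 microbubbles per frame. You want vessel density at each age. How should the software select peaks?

Keeping a fixed number of the brightest would treat retinal bubbles like those rare species or that minor band. They are probably displaced by choroidal signal, clutter and noise, and you could date vessel growth too late.

We advise against any per-frame cap that is routinely reached, since even one above your bubble count can erase the layer. Reprocess any blank retina uncapped before calling it immature. Unlike reading the rest of a gel, however, this adds many false detections, so use it only for diagnosis. For density, register the frames, filter by singular value decomposition in blocks of about 800, subtract the vitreous intensity's standard deviation and separate flow directions before localizing. Require tracks of 10 frames or more, distinct layers and a nearly empty vitreous.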